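The fluorescence ratio Fv/Fm is often used to judge whether stored algae still photosynthesise. I've been reading that it can look healthy after months of darkness in cells with no detectable electron transport. It describes the potential of whatever machinery still fluoresces, and never asks that machinery to keep working under light.

My note from this: when a reading covers only a prerequisite, everything beyond that prerequisite can fail without moving it.

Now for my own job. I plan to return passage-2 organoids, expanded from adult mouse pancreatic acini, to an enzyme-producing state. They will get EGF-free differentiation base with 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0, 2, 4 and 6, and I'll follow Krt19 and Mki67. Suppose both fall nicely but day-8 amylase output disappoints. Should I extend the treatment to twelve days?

My only reason to extend would be that two preliminary signs look good, and such signs can't see a block further along. Krt19 and Mki67 are my Fv/Fm, and enzyme production is my electron transport. Cells can lose ductal character and stop dividing without maturing, so I would be overrating the schedule and then prolonging it.

The algae only tell me to measure something better. The remedy rests on a fact about these organoids, whose mechanism is unknown: both drugs start redifferentiation, then hinder it. After day 4, dexamethasone lowers Amylase and Cpa1 mRNA, and picropodophyllin lowers at least Amylase.

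So I'll shorten the exposure. Both drugs go in on days 0 and 2, followed by complete changes to base lacking both on days 4 and 6. I'll run base-only and continuously treated wells alongside, sample on days 0, 4 and 8, and choose by Amylase and Cpa1.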